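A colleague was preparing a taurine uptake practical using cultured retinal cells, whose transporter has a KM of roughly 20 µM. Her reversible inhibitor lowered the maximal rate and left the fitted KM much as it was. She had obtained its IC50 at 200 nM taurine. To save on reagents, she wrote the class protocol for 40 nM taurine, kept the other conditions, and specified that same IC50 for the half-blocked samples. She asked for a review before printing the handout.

Most people would reuse the measured IC50 as she did, and the choice is sound. Such kinetics deserve suspicion when an experiment moves between sparse and near-saturating substrate, because heavy transport can accumulate an inward-facing state that some inhibitors bind better. Her taurine concentrations are only one hundredth and one five-hundredth of KM. At least 99% of the carriers are therefore at rest in both assays, and the fivefold dilution should leave potency effectively unchanged. She can print the handout as written and have students compare background-subtracted uptake with untreated cells.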